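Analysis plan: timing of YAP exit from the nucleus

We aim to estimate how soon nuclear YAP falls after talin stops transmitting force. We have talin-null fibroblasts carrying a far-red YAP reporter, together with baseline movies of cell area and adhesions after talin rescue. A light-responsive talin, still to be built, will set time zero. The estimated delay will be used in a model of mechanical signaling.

A hasty estimate would count slow talin release as signaling delay. PhoCl inserts invite this error, because tension does not ensure prompt separation. We will instead join talin's head and rod through AsLOV2-Zdk2, which bears talin's load for minutes in darkness, using slow-rebinding V416L to limit reconnection. We will disconnect it with repeated 458 nm pulses, starting near 3 mW/cm², and avoid 488 nm imaging. Time zero will be the visible separation of the differently tagged halves. YAP changes will be measured against identically illuminated, light-insensitive controls.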